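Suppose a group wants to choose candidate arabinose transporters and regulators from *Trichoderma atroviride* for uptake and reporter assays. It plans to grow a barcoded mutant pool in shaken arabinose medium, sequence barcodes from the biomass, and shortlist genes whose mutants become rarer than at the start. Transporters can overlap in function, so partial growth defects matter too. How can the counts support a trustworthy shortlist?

A barcode's share of reads estimates its share of harvested nuclei. Fitness against the starting pool, T0, is essentially log2(harvest share/T0 share).

Treat that score as a repeatable effect plus independent error. If their variances across genes are S and E, replicates correlate at R = S/(S + E). Liquid mycelium of this fungus gives R of roughly 0.1, so most variation among its scores doesn't repeat, although strong sugar-utilization defects still show. New conidia from agar give roughly 0.6.

The formula allows two explanations, and neither has been demonstrated. Sporulation might lower E by packaging nuclei into mixable units. Alternatively, the plate protocol might raise S through effects unrelated to the sugar. Such shared effects cancel in log2(arabinose share/glucose share), so the plate advantage could diminish on the very score that identifies candidates. The procedure follows from this.

1. Split one conidial pool. Prepare every T0 as mycelium grown for 48 hours in potato dextrose broth containing added amino acids, nucleic acids and vitamins.
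2. Grow arabinose and glucose triplicates both in liquid, for 48 hours, and on agar that permits sporulation, for 84 hours at 28 °C. Sequence barcodes from mycelium and new conidia, respectively.
3. Compare arabinose-versus-glucose scores for correlation, depletion of known catabolic mutants and replicate scatter, which reflects E directly.
4. If both formats fail, enlarge the starting population, sequence deeper and add replicates. Improvement isn't assured, so compare again.
5. In the final screen, keep genes with log2 fitness below −1.5 and t below −3 against both T0 and glucose. Milder defects will be missed, and how thoroughly this excludes sporulation defects is unclear.
6. Confirm that known pathway genes survive. If they lack reads, relax the minimum from 20 counts per gene to 10, at a small cost in correlation.

With two comparably good formats, choose the one closer to the planned assays. If plates keep a clear advantage at step 3, build the shortlist from a spore-to-spore screen.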